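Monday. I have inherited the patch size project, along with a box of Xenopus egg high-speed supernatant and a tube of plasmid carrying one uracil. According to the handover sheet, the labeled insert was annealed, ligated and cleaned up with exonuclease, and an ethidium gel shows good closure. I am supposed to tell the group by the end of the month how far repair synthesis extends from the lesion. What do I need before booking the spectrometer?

I need a supercoiled version, because ligation left these circles relaxed. Used alone, they could suggest a two-nucleotide ceiling where supercoiled DNA would give mostly longer patches. I can't trust the extract's topoisomerases to erase that difference.

I'll give half the DNA gyrase and ATP for three hours at 37°C, mock-treat the other half, and phenol-extract and precipitate both. Ethidium only established closure, so I'll check supercoiling on a chloroquine gel. Then I'll run parallel repairs and report each distribution with its topology. The evidence is slim, so this pairing is also my check.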